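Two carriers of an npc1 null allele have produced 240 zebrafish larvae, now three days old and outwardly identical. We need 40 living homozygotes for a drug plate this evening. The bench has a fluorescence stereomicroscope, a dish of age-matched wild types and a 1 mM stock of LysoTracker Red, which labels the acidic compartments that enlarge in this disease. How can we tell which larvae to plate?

Every larva takes up LysoTracker, but npc1 mutants keep it longer in their olfactory placodes. Write placode brightness as B(t) = U × R(t), where U is initial uptake and R is the fraction remaining after time t in clean water.

At first R equals one for everybody, so contrast depends on U, which is only slightly higher in mutants. With about 180 siblings beside 60 mutants, picking now would admit many siblings that later mimic rescues. As time passes, R falls in siblings but stays high for hours in mutants. Waiting therefore creates the contrast, and quick rinses cannot replace it.

Stain for one hour in darkness at 1 µM, including the wild types separately. Rinse three times, then **leave the larvae in dye-free egg water for two hours**, dark, at 28.5°C. Anesthetize in 0.16 mg/ml tricaine. Once the wild types have faded, keep larvae with two bright patches in front of the eyes, and rinse them.

Expect roughly 60. The timing rests on limited evidence, so genotype some bright and dim larvae.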